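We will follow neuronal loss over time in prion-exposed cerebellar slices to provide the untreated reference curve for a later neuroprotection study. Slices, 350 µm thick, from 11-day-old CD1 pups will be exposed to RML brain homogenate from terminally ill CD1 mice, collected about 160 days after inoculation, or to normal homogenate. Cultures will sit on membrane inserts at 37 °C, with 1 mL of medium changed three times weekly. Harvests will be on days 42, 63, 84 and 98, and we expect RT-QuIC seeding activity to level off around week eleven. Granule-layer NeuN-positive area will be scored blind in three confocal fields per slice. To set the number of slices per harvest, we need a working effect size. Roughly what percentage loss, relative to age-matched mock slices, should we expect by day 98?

The tempting figure is a large loss, perhaps half the granule layer, because RML can destroy that layer in cultured slices within six or seven weeks. But that rapid course is characteristic of tissue overexpressing PrP severalfold. These are CD1 neurons with normal levels, and PrP expression strongly governs how soon infection becomes toxic.

Will they become infected at all? Mouse RML passaged in CD1 faces no transmission barrier, so I expect replication. Does a seeding plateau mean they will be dying? RT-QuIC measures templating material, and in wild-type mice prion titres can level off well before substantial neuronal death. A granule cell here would meet slowly rising levels for much of the culture, reach the expected plateau around day 77, and spend only three weeks at that load before the last harvest. The donor mice needed about 160 days to become terminal. At day 98, such animals would typically still look well, with synaptic and glial changes running ahead of cell loss.

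Could the slice run much faster? Direct exposure removes the need to spread through the brain, and cultured tissue can accumulate prions sooner, so I can't simply transfer the animal's timetable. That leaves room for some loss. But the expected week eleven plateau already allows for faster accumulation, and RML is not especially destructive to granule cells in wild-type animals.

Would the measurement reveal an early effect? Over fourteen weeks, mock slices will probably thin and lose neurons too. That ageing doesn't count towards the prion effect, but it adds variation, and NeuN area in a densely packed layer is insensitive to scattered deaths. Blind scoring prevents bias, while three fields from one slice do little about differences between slices or pups.

My working forecast is about 5% loss relative to mock at day 98, plausibly anywhere from zero to 15%, and probably not statistically distinguishable from none. I am moderately confident, since the timing is inferred. Before sizing the full series, I would run a small infected and mock pilot to day 98 and beyond, as viability allows, to establish whether there is a loss large enough to protect against.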